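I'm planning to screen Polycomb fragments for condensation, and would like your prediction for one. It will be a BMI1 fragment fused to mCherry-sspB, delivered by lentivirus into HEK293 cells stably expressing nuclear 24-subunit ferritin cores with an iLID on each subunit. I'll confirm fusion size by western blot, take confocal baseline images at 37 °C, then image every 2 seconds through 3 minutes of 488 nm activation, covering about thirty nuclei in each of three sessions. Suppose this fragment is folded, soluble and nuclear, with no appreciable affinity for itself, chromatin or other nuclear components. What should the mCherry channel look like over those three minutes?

My first expectation is that the mCherry stays diffuse. Blue light will expose the binding peptide on iLID, and within seconds each ferritin core will collect up to 24 copies of your fusion. To condense, though, those decorated cores must attract one another or gather on a shared scaffold, and this fragment gives them no way to do either.

Could the multivalency alone undo that? Putting 24 copies together amplifies weak interactions, which is why the system works, but there has to be an appreciable attraction to amplify. Each sspB binds one iLID, so the fusion cannot bridge two cores. mCherry is essentially monomeric, and at ordinary lentiviral expression levels I wouldn't expect the tags to supply the missing stickiness. Full-length BMI1 could connect cores through its Polycomb partners or self-association, but you've specified a fragment without those contacts.

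Would recruitment itself look like puncta? Each loaded core is only a few tens of nanometres across. At a rough core concentration of 0.1 to 1 µM, a confocal volume holds tens to hundreds of them, all moving quickly, so they blur into an even signal. Since both components are already nuclear, binding should slow the fusion's diffusion without much changing its distribution. Your roughly 90 frames may cause some bleaching, which would appear as gradual, general dimming.

So the first expectation holds. Across all three sessions, the mCherry channel should look essentially like baseline for the full three minutes, with smooth nucleoplasmic fluorescence, probably dimmer nucleoli, and no light-induced puncta.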